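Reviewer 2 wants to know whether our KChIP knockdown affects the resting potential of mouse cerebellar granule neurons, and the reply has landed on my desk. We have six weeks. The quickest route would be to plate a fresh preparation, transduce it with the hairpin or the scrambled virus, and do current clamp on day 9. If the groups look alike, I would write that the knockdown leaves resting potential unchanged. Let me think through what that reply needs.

The sentence I want to write is about granule neurons in general, and my evidence would come from one young age. That bothers me. In these same cells, DPP6 knockdown has a much smaller effect on resting conductance at 8–10 days than at two weeks, presumably because the neurons have yet to mature electrically. At 14–18 days it plainly depolarises them. A scrambled control on day 9 would let me see an early KChIP effect, but would say little about its eventual size.

KChIP is a different target, though, and I have no right to assume it shares that time course. I need to look at both ages, and six weeks is enough.

First, I'll plate sister coverslips from one preparation and transduce them together, reserving half of each group for later.

Second, on days 8–10 I'll record about ten scrambled and ten knockdown cells. I'll read resting potential with no holding current, at a fixed time after break-in, and take input resistance as well.

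Third, on days 14–18 I'll record another ten or so of each, with the same solutions and the same junction potential correction.

Fourth, I'll work out knockdown minus scrambled at each age, with confidence intervals, and see whether the difference grows.

Fifth, I'll set the young scrambled cells beside the older ones. If their resting potential has moved, day 9 is a shaky basis for the reply even if the two gaps agree.

If the gaps and the controls both match across ages, I can finish the replicates on day 9. If the gap opens up or the controls drift, I'll run the replicates at days 14–18. The reply will state the ages either way. I'll plate on Monday, stagger the further preparations so they can reach either age before the deadline, and reserve the rig for both windows.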